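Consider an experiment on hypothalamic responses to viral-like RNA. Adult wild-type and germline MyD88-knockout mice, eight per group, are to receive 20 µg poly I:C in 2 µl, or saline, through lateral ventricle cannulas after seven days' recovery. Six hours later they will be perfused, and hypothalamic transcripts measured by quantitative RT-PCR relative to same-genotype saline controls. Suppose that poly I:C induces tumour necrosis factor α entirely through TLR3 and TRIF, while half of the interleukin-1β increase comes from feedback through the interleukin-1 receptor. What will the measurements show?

Let's draw the two routes. Poly I:C activates TLR3, which signals through TRIF without needing MyD88, so the route to tumour necrosis factor α survives in the knockout. The interleukin-1 receptor does need MyD88. We therefore keep the initial interleukin-1β induction and lose the half supplied by feedback.

Could lifelong MyD88 loss leave the hypothalamus generally unresponsive? That would require a substantial defect in the responding cells or their shared machinery. These mice still have microglia, TRIF and NF-κB, and they retain TRIF-dependent responses, so a broad failure is unlikely. We also have an internal check, because preserved tumour necrosis factor α induction would show that the tissue can respond.

Now let's look at our denominators. Each genotype is divided by its own saline group, and the cannula and injection could cause some MyD88-dependent inflammation. If that left baseline interleukin-1β lower in knockouts, their fold induction would be inflated, and the error would not cancel. Hiding the loss would take a roughly twofold baseline difference with no matching effect on the stimulated response. With seven days' recovery, a small saline volume and tissue sampled away from the cannula track, a smaller effect is more likely. We can see this directly by comparing the two saline groups' reference-normalized values from the same measurements.

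So we expect tumour necrosis factor α to rise about equally in both genotypes, while interleukin-1β rises in both but with about half the increase in knockouts. For illustration, an elevenfold level in wild types would become about sixfold, since the increase above baseline falls from ten to five. That selective reduction reflects lost interleukin-1 receptor feedback, with poly I:C sensing through TLR3 and TRIF intact.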